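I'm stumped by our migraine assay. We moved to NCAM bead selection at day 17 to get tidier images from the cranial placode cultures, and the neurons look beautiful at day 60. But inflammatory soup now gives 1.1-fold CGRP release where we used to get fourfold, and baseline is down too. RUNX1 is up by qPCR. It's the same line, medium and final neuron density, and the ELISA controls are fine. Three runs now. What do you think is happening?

I think the selection removed the flat cells around the placodes, which appear to keep your neurons peptidergic. Without them, neurons lose CGRP and become RUNX1-positive nonpeptidergic nociceptors, which fits your results. RUNX1 could also rise simply because the culture is purer, so normalize it to a sensory neuron marker such as ISL1.

For release assays, drop the beads and avoid antimitotics. Around day 15, dissociate the whole culture with Accutase and seed 200,000 total cells/cm² on Matrigel in N2/B27 medium without vitamin A, with 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Mature to at least day 55. For imaging, co-stain CGRP and TUJ1 in these mixed cultures, since sorted neurons probably aren't the same subtype.

Alternatively, the flat cells may have been relaying the soup's signal, or the beads may have captured an early neuronal subset and discarded the later precursors of your CGRP neurons.

To separate these, measure CGRP in lysates and after four hours of 80 mM KCl in your current cultures, and stain for CGRP, TrkA, RUNX1 and RET. Low content, with RUNX1 and RET in CGRP-negative neurons, points to a change in identity. Normal content and KCl release point to lost soup responsiveness.

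Next run, split one batch into unsorted cells, sorted cells, sorted cells with the flow-through added back at the original ratio, and sorted cells in 50% conditioned medium from unsorted cultures. Rescue by conditioned medium implicates soluble support, making NGF at 50 to 100 ng/mL worth trying, though the signal is unidentified. Rescue only by add-back suggests contact dependence or discarded precursors, which culturing the flow-through alone should distinguish. Judge rescue by soup-evoked release, since substitutes such as rat astrocytes can restore CGRP expression without it.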